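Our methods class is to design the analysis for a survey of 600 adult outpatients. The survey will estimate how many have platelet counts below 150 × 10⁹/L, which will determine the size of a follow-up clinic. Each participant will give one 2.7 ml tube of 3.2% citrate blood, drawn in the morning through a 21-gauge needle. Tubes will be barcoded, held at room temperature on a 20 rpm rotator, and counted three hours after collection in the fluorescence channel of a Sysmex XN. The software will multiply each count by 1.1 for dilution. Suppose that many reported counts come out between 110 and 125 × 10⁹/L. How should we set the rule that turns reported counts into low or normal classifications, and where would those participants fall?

The tempting rule is to call anything below 150 low, which would include all these participants. That works only if our reported number matches the count in circulating blood, and the threshold is conventionally based on promptly counted EDTA samples.

A morning draw through a 21-gauge needle is unremarkable. Nine parts blood to one part citrate needs a factor of 10/9, or about 1.11, so 1.1 handles dilution in a full tube. The fluorescence channel separates platelets well from red cell fragments, but it cannot count individually those that have stuck together.

That leaves the three hours in the tube. Citrate avoids most EDTA-dependent clumping, but it leaves enough free calcium for platelets to aggregate, and citrate counts tend to fall with time. Rotation prevents settling, yet also keeps platelets colliding and sweeping across the wall and air bubble. We therefore risk losing single platelets into small aggregates, which the multiplier does not restore and clump flags may miss.

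Could that loss be large enough? A true 150 reads as 125 after a loss of 25/150, or 17%, and as 110 after a loss of 40/150, or 27%. The first is quite plausible with this handling, and the second is possible. Mild thrombocytopenia is real in outpatients, but many results in this band should make us suspect a downward shift. We cannot simply borrow a larger multiplier, because the loss depends on handling and varies between people.

So we should set the cutoff from a paired pilot of perhaps 60 volunteers spanning low and normal counts, comparing promptly counted EDTA blood with citrate tubes put through our exact routine. We would find the reported value corresponding to 150, mark an indeterminate zone from the scatter, and size the clinic by summing each participant's probability of being truly low. As a precaution, we should check pilot films for clumps in both tubes.

Until then, 110 to 125 is unresolved. I expect many of these people, especially near 125, to prove normal. I am fairly confident of the direction of the bias, but unsure of its size.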